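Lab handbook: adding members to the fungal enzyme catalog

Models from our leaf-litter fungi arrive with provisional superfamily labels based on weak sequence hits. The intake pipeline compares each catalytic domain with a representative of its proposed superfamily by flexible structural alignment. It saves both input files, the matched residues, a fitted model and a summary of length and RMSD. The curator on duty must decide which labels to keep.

1. Export the N matched pairs, preferably before any final extension under a rigid distance cutoff, which shifts both length and RMSD.
2. Read their Cα positions from the input files. The fitted model has been bent, and bending makes unrelated enzymes look alike even when bends carry a penalty. This step matters most.
3. Center both sets and apply one Kabsch rotation to all pairs, so that differences in overall arrangement remain visible.
4. Compute RMSD = √(Σd²/N), where d is each pair's remaining distance. Trim nothing, since badly fitting pairs are evidence.
5. Keep labels with low RMSD − mN, because a given RMSD means more over a longer match. Tune m and the cutoff on trusted examples to exclude the most wrong labels while retaining 90% of correct ones.
6. Test on withheld superfamilies, reporting misleading sequence hits separately, because random negatives flatter performance.
7. Inspect hinged enzymes and consider fitting their parts separately, as true relatives can fail a rigid fit. Seek other evidence where unrelated superfamilies share a fold, since the score is unproven there.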